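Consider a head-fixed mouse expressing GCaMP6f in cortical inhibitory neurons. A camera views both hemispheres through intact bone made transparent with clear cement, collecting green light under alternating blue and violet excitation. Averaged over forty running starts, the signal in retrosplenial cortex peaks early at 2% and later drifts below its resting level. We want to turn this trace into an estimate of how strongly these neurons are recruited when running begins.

Light crosses blood on its way in and out, so write F = S·exp(−A), where S is unattenuated fluorescence and A is total absorption along both paths. For small changes,

ΔF/F ≈ ΔS/S − ΔA.

If blood briefly leaves the path and later accumulates, −ΔA rises quickly and then falls slowly. Through cleared skull, this can happen at running onset even with constant S, although the vascular mechanism is unconfirmed.

Violet excitation at 405 nm has different absorption and penetration, so it reports another quantity, ΔA′. Subtracting it with scale k leaves kΔA′ − ΔA, which need not vanish.

GFP ignores calcium, so identically processed GFP mice measure exactly this kind of leftover. Match their preparation, cell type, optics and speed, and obtain

calcium response ≈ corrected GCaMP ΔF/F − corrected GFP ΔF/F.

Bootstrap mice and then starts, and trust only a clear excess, since backgrounds differ. Substituting glass for bone largely removes the fast part of ΔA but leaves the slow part. That expectation rests on limited evidence, so check both phases in your GFP animals.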